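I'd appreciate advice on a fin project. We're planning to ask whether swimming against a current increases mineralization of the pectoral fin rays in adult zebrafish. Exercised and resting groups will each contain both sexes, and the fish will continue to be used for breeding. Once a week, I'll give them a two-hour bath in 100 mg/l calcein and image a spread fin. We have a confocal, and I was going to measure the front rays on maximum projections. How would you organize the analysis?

First find out whether any signal lies on top of the rays. Male pectoral fins carry breeding tubercles, and calcein baths can stain the keratinized caps of these structures. A projection would merge any glowing caps with bone, which could look like a sex or exercise effect. On the adult jaw, cap staining can disappear overnight and return on restaining 7–14 days later. Your fins may or may not follow that timing, so don't rely on subtracting week one.

1. Stain a few fish from each group, including males, and image the fins face-on and edge-on at your bone settings.
2. If superficial rows glow, measure with and without them. If none do, restain after two weeks, and skip masking if they remain dark.
3. If the rows affect your values, try exclusion by depth first. Take stacks from skin into ray at fixed settings, locate the boundary in orthogonal views of each stack, and mask the epidermis before projecting.

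Log spawning dates, and compare background-subtracted means from the same landmark-defined ray segment in every fish.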